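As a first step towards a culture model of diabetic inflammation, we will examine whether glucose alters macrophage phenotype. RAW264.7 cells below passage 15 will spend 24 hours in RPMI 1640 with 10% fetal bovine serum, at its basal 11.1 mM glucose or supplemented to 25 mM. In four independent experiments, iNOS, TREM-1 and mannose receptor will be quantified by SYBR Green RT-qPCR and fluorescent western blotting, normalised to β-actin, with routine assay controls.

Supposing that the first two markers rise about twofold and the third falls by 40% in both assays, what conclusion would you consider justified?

Adding 13.9 mM glucose also adds about 14 mOsm/L, so the cells could be responding to osmolarity. Against roughly 280–300 mOsm/L in complete medium, however, the rise is only 5%. Hypertonic activation of macrophages is usually produced with increases nearer 80–100 mOsm/L, and cells correct small volume changes within minutes to hours. An osmotic contribution is possible, but it is unlikely to explain two markers doubling while a third falls by 40%. An arm with 13.9 mM mannitol would test it directly as the model develops.

Glucose could also run out in the basal medium, turning the comparison into one between starved and fed cells. At a rough consumption of 0.1–0.3 µmol per million cells per hour, an average of half a million cells per millilitre would remove about 1–4 mM in 24 hours. That leaves around 7–10 mM in the controls and over 20 mM in the supplemented wells. Exhaustion would require several times that density, so it is unlikely in ordinary subconfluent cultures.

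The justified conclusion is that raising medium glucose from 11.1 to 25 mM for 24 hours shifts RAW264.7 cells modestly towards a pro-inflammatory, M1-like marker profile, with more iNOS and TREM-1 and less mannose receptor at both mRNA and protein levels. Since 11.1 mM already exceeds normal fasting glucose, the result should be reported using the actual concentrations. It is a sound first step towards the model, with the mechanism and functional effects, such as nitric oxide and cytokine release, still to be established.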